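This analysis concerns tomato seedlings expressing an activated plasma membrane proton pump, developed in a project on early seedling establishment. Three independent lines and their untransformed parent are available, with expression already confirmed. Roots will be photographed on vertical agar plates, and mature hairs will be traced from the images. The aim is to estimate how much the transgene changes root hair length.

Each recorded length arises from both the plant's capacity for growth and the pH its root creates in the agar. Strongly pumping roots can overcome the customary 0.5 g/L MES and stunt their own hairs, so a comparison on that medium alone may invert the transgene's apparent effect.

All lines will therefore be grown concurrently with 0.5 g/L and 10 mM MES, at pH 5.7 with potassium equalised, and imaged at one age. Several hundred hairs per group will be reduced to seedling means. The model will include line, buffer and their interaction, with plate as a random effect.

The primary contrast is (line minus parent at 10 mM) minus (line minus parent at 0.5 g/L). Both component differences will be reported. A shortfall that is lost or reversed at 10 mM will be read as evidence of medium acidification.

This reasoning comes from Arabidopsis and may not transfer exactly. We will check pH beside the roots, parental growth at 10 mM, and parental hair length from pH 5.7 to 5.0.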